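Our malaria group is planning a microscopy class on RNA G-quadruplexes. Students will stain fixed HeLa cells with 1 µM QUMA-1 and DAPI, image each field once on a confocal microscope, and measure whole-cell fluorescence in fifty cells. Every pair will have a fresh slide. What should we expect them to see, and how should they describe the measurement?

Bleaching is the usual classroom concern, but fresh slides and single exposures should keep it small.

You are letting one dye identify a class of molecule, which can mislead when the specimen differs from those used to establish its selectivity. Other targets then add to the reading. That happens with QUMA-1 in fixed Plasmodium falciparum, where much of the signal is nuclear and DNase-sensitive, and whole-parasite intensity overstates RNA unless nuclease controls separate the contributions.

The problem requires leaving the validated setting, however, and your students will stay within it. HeLa cells are human, and QUMA-1 is RNA-selective in human cells. Expect mainly cytoplasmic spots, with some variation in brightness between cells. Run the class as planned, keeping the exposure constant and subtracting background as usual, and have the students describe their measurement as RNA G-quadruplex staining.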